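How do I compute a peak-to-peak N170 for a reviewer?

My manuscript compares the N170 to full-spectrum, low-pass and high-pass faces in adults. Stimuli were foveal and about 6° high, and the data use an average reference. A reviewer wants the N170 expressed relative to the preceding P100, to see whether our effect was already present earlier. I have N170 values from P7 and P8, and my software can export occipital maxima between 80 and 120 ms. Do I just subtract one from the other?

**Best answer**

Yes, the formula is N170 amplitude minus P100 amplitude, but validate the P100 first. For small foveal high-pass faces, O1 and O2, as well as Oz, can be negative at that moment, probably through overlap with a response to fine detail. Exporting those maxima would build a one-condition error into your N170 result.

Get the P100 from PO7 and PO8 throughout. Not every lab finds the same pattern, so overlay your three condition averages at these five electrodes and inspect their maps at about 100 ms. You need a positive peak in each condition wherever you measure. An overall average can't tell you that, because two positives can swamp one negative.

Also replace 80 to 120 ms with 60 to 140 ms, or longer if any peak approaches the limit, keeping it identical across conditions. There is no agreed order: your high-pass P100 could be first or last, largest or smallest.

For each participant, condition and electrode, take the highest local maximum, confirm that it precedes the N170, and flag absences. Then calculate P7 minus PO7 and P8 minus PO8. Report the P100 results separately too, since they address the reviewer's question most directly.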